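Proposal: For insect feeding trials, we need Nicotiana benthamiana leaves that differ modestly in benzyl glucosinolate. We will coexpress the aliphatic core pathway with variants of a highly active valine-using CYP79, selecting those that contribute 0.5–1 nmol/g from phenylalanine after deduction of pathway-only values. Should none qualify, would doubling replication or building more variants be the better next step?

Review: Both options retain the assumption that the engineered output sits on top of an unchanged natural one. Where it replaces the natural output instead, success can score as zero at any sample size.

Strong CYP79s can remove this host's roughly 1 nmol/g of benzyl glucosinolate, conceivably by competition, although observations are few. You could discard variants that contribute just what you specified, and misjudge how the diets differ.

The next step should be to stop using pathway-only leaves as a constant blank. Retest the existing variants beside both those leaves and CYP79D2 leaves, at matched strain doses, and report undeducted totals, which are also what the insects eat. If comparably active CYP79D2 clears the background, keep variants that merely match pathway-only leaves, since their signal may be wholly their own, but use CYP79D2 leaves as the low-benzyl diet, because pathway-only leaves would give no benzyl contrast. Try the aromatic core pathway before abandoning any, because it may change their product profiles.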